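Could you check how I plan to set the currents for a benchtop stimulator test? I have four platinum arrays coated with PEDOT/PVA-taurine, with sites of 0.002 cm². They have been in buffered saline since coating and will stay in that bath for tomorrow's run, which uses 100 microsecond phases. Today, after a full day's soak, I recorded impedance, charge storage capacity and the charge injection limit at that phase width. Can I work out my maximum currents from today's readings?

Yes, use today's readings. An early charge injection limit becomes misleading when this coating is subsequently dried and sterilised with ethylene oxide. That processing is likely to lower the limit, even if storage capacity looks steady, and it calls for a new measurement after rehydration. Your arrays remain in saline from coating to use, so you have already measured them in the state in which they will work.

Confirm that each limit came from charge-balanced biphasic pulses, at the current where the voltage ending the cathodic phase, minus the immediate access voltage, reached −0.6 V against Ag/AgCl. Then calculate maximum current as the limit multiplied by geometric area and divided by phase width. With your area and timing, each 1 µC/cm² corresponds to 20 µA.

Set each channel below its own maximum with your usual margin. If all channels share one amplitude, let the weakest site decide it. Watch the voltage transients as you normally would, and go ahead with the run tomorrow.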